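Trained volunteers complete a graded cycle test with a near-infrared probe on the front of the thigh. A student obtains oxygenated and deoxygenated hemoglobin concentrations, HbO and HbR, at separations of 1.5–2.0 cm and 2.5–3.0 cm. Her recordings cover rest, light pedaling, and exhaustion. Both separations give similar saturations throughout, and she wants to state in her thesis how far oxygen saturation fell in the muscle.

Question 1. Does the similarity allow her to attribute the measured fall to muscle alone?

It does not. It shows only that choosing one of these separations over the other changes little. Saturation is derived from the slope of log amplitude against distance. A thin pigmented layer changes the intercept and is largely canceled, but fat is thick enough to form part of both sampled volumes, even in athletes. The mixture goes unnoticed at rest, when fat and muscle have similar saturations. During exercise, fat changes less, and both pairs can understate the fall by a similar amount.

Question 2. How should she find out whether this is happening?

Her priority is to relate each volunteer's fall to adipose thickness, which she must measure at the probe site in everyone. For each pair, she calculates HbT = HbO + HbR, with myoglobin included, and then SmO2 = 100 × HbO/HbT. She subtracts SmO2 at exhaustion from SmO2 during light pedaling, since the transition from rest may alter geometry as well as perfusion. She then plots the falls, fits fall = a + b × thickness for each pair, and reports b with its confidence interval. Dilution predicts a negative b.

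As a supporting check, she calculates 100 × (HbT_long − HbT_short)/HbT_short. A positive answer suggests that the deeper measurement includes more hemoglobin-rich muscle beneath the fat.

Question 3. What may she conclude from the possible outcomes?

If b is negative and neither sex nor fitness explains it, she should describe the falls as probably attenuated and include thickness in comparisons between people. If b is near zero in a small sample or over a narrow thickness range, the question remains unresolved. If she cannot obtain thicknesses, she must say that fat's contribution is unknown. The approach rests on limited correlational evidence, and no outcome reveals the absolute underestimate without a muscle-only reference.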